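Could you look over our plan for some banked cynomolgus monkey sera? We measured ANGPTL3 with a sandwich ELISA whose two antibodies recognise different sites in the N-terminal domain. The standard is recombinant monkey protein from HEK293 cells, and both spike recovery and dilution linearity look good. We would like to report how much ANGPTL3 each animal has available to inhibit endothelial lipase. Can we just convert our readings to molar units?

Your readings arise whenever one chain carries both epitopes, so monomers and trimers both count. Only trimers appear to inhibit endothelial lipase. Cultured cells secrete mostly trimer, whereas human serum seems to hold mostly full-length monomer, making such readings more than twofold too high for the active pool. Good recovery and linearity cannot reveal this. The human evidence is limited, so check your monkeys directly.

1. Take one N-terminal monoclonal that binds monkey ANGPTL3. Biotinylate some for capture and label some for detection. Capture occupies a monomer's only epitope, leaving just oligomers detectable.
2. Calibrate with wild-type protein confirmed as trimer by mass photometry.
3. Fractionate pooled serum on Superdex 200 and run both assays. Look for an early trimer peak and a later peak seen only by your original ELISA.
4. Repeat with separate spikes of wild type and a trimerisation-defective mutant. Only wild type should appreciably raise the trimer signal.
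5. Test purified ANGPTL3/8 and correct for cross-reactivity.

Divide trimer ng/mL by 190 to obtain nM, and report your existing values as total ANGPTL3.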